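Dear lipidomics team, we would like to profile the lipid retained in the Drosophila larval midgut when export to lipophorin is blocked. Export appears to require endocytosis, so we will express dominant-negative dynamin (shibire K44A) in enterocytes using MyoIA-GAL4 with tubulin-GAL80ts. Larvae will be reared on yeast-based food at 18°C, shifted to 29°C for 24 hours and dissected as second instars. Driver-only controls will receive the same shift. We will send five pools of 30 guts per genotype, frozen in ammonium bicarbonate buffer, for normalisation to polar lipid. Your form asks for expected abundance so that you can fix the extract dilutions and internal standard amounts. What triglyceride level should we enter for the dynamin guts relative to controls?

Gut triglyceride reflects the balance between what enterocytes absorb or synthesise and what they export or burn. If you blocked only loading onto lipophorin while the larvae kept feeding and absorbing, I would expect a severalfold rise. So the number depends on how selective your block is.

Several details seem unlikely to upset the estimate. A day at 29°C should be enough to release GAL80 and produce the mutant protein, and the controls share the temperature effect. Normalising to polar lipid should absorb most differences in gut size. Adhering fat body could inflate triglyceride, but clean dissection and pools of thirty should keep that from dominating either genotype.

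The harder issue is that dominant-negative dynamin acts throughout the enterocyte, including at the surface facing the food. Fatty acids and sugars can enter without endocytosis, which argues for some continued storage. However, absorption also depends on membrane recycling, correctly placed transporters, digestive enzyme delivery and a healthy brush border. Many hours without dynamin function could compromise all of these, and larvae with a failing gut may eat less. Supply could therefore fall along with export, while the cells go on consuming their stores. A requirement for endocytosis in export does not by itself mean that lipid will pile up, and diluting for a large excess could push minor species below detection.

I would enter a triglyceride level about equal to controls, or onefold per unit of polar lipid, and use the same internal standard amounts for both genotypes. As the one precaution, ask the facility to run a small aliquot from one pool of each before fixing the remaining dilutions. I am only moderately confident in this forecast, because the loss of supply is my inference and could be either partial or severe enough to deplete the gut. It is a planning value, and finding it correct would not show that export had continued normally.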